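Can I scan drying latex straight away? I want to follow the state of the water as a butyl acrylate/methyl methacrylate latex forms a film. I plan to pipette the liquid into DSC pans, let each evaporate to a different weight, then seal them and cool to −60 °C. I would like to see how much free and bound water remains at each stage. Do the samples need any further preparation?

Scan them directly, just as you propose. Extra preparation is needed when water is entering an already dried acrylic film. Wetted and run promptly, such a film shows no freezing bound water, whereas a week's immersion brings out the peak near −45 °C. Your samples start as liquid, and you are following water as it leaves. Partly dried latex shows freezing bound water without any soak. Record each pan's weight, seal it, take it down to −60 °C and read the peaks on cooling.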